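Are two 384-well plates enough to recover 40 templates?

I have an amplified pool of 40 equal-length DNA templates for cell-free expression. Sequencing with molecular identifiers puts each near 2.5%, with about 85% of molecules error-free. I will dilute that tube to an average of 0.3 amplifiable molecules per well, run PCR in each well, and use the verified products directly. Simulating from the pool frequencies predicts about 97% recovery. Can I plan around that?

Yes, that is a sound forecast. Simulations like yours become unreliable when the measured pool is subsequently ligated, transformed and plated. Those steps can make some designs so scarce that even heavy picking misses them, and you then need frequencies from the plated colonies.

Your wells receive molecules straight from the tube you sequenced. Dilution samples them at random, and a molecule alone in a well has no competitor during PCR. The frequencies you have therefore describe the population you are drawing from.

Under Poisson loading, the fraction of wells containing exactly one molecule is 0.3 × exp(−0.3), or about 0.22. The chance that a well holds a lone, perfect copy of a particular template is 0.22 × 0.025 × 0.85, or about 0.0047. Across 768 wells, the chance of getting that template at least once is 1 − (1 − 0.0047)^768, which is about 97%.

Go ahead with both plates and discard wells with mixed sequences. Expect around 39 templates, and run another plate if you need a straggler.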